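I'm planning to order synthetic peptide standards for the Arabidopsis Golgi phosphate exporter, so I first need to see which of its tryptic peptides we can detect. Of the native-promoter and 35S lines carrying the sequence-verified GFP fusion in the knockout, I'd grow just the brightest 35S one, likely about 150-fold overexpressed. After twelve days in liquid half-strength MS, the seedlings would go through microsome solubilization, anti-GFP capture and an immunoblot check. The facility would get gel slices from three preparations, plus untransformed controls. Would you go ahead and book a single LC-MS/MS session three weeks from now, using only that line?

The brightest 35S line differs from the native-promoter lines mainly in how much exporter it makes. A 150-fold excess could push protein into the endoplasmic reticulum, disturb phosphate balance or attract unnatural binding partners. Those effects would matter for a study of localization, function or interactions. Here the readout is a list of detectable tryptic peptides, which depends chiefly on sequence, digestion and ionization. The fusion is sequence-verified, and once it is denatured in a gel, trypsin meets the same cleavage sites whichever membrane it came from.

Overexpression could alter the fraction of a site that is phosphorylated or otherwise modified, and a peptide seen easily in enriched material may be faint at native abundance. That leaves some risk for any individual candidate, but establishing sensitivity in real samples is part of what the synthetic standards are for. Adding a native-promoter line now would probably yield a shorter list with absences that are hard to interpret. The tag also adds GFP peptides and changes the peptide at the fused terminus, but these are identifiable from the sequence and leave the internal candidates intact.

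The more practical danger is getting too little of a hydrophobic membrane protein to the instrument. Microsome enrichment, GFP capture and the strongest expressing line all work in your favor. Brightness could partly reflect free GFP, or the fusion could solubilize poorly, but the immunoblot will show either before the slices are submitted. Untransformed controls identify background, and three preparations show which peptides recur. A single session is enough because you are making no quantitative comparison that depends on variation between instrument days.

Twelve days of growth leaves about nine for seed stratification, extraction, capture and blotting, which is workable if you sow promptly. Book the session and use only the brightest 35S line, as planned.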